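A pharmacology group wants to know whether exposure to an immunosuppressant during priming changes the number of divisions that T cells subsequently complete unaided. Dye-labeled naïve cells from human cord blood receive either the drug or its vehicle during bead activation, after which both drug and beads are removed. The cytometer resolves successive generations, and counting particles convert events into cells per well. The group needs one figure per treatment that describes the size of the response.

A founder that divides i times leaves 2^i descendants. Therefore, N_i live cells in generation i represent C_i = N_i/2^i founders. The sum ΣC_i tracks survival, and the mean division number is M = Σ(i × C_i)/ΣC_i. As cells stop dividing, M approaches a plateau, which is the figure required.

Two conditions follow. First, secreted IL-2 must not prolong division, or M will depend on how much each culture makes. This calls for blockade. Second, ΣC_i must remain substantial until the plateau. Blockade alone violates this condition, since deprived cells die and leave M resting on a few possibly unrepresentative survivors.

The medium must therefore preserve ΣC_i without moving M. In human naïve cells, IL-2 supplied together with anti-IL-2 and CD25 blockade does this, even at about three times the neutralizing capacity. This property is empirical, and its mechanism is unproven. The procedure is as follows.

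1. Activate labeled cells for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2, plus drug or vehicle.
2. Remove the beads, wash twice and take a baseline count.
3. Replate in complete medium with 5 µg/mL MQ1-17H12 anti-IL-2, 1 µg/mL basiliximab and 31.6 U/mL recombinant human IL-2.
4. For each treatment, also plate antibodies-only controls, and plain-medium controls to show what secreted IL-2 does.
5. Count live cells in each generation daily for four days, and stain samples for Myc, which regulates how long division lasts.
6. Compare treatments by the maximum M in supplemented wells.

The doses come from a single laboratory, and cord blood or drug-weakened activation may behave differently. Confirm in a pilot that supplementation raises late ΣC_i, while M and the fall in Myc match the antibodies-only controls wherever cells suffice. Reduce IL-2 if M rises. Any claim about survival also needs the plain-medium wells, because blocking and supplementing can conceal changes in IL-2 production.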